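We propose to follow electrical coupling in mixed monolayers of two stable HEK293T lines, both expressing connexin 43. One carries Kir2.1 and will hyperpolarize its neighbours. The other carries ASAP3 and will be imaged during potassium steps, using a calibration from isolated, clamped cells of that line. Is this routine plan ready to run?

Review: One protein sets the voltage while another reports it, and the calibration omits the first. That arrangement can mislead when the setter acts directly on the reporter. Coexpressed Kir2.1 does this to ASAP3, cutting its response by about half and shifting its midpoint positive, probably by packing against it.

Such interference requires the two proteins to be in the same cell. Here they are made by separate lines, and gap junctions pass ions and small molecules, but not membrane channels. The imaged cells receive Kir2.1's electrical influence while their sensor keeps the surroundings in which it was calibrated. Run the plan as written, with the proposed calibration.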